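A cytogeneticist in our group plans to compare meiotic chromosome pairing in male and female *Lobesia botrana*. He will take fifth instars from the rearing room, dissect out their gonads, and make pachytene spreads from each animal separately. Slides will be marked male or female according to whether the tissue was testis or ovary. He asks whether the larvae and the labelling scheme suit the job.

Both are suitable. Fifth instars of this species cause trouble when sex is inferred from the W body in large tubule nuclei. At that age the female body is tiny and sometimes not visible, so third instars are the better material for that test. His labels, however, come directly from testes and ovaries, and the appearance of the W body plays no part in them. Late larvae also supply the meiotic tissue he needs. He should go ahead with fifth instars and label the slides as proposed.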